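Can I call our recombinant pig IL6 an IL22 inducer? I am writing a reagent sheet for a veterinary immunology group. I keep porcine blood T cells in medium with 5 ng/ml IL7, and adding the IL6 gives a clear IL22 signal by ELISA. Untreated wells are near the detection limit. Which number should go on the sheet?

Most people would report treated minus untreated, but that retains any synergy with IL7, which can amplify IL6 while doing little alone. This is unestablished in pigs, so test it. Wash out IL7, then compare vehicle, submaximal IL6, IL7 and both. Report (IL6 − vehicle) and (both − IL7) separately. A consistently larger second value suggests synergy. Since withdrawal can kill cells, recalculate per viable cell and check a positive control with and without IL7. If the deprived cells deteriorate, label the activity as measured in the presence of IL7.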